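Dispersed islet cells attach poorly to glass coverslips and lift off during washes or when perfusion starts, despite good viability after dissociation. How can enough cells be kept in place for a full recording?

Coat the glass and plate the cells in a small, concentrated drop, since islet cells grip bare glass poorly. Clean the coverslips with acid or ethanol, apply 0.1 mg/ml poly-L-lysine for 30 to 60 minutes, rinse three times with sterile water and dry. Put 10,000 to 20,000 cells in 20 to 30 µl of complete medium in the centre. Allow 45 to 60 minutes in a humidified incubator, then gently top up and leave overnight.

If they still lift during washes, suspect overdigestion, which strips adhesion proteins while leaving viability intact. Use Accutase or only three to five minutes of dilute trypsin, stop while small clusters remain, and wash into medium with serum to remove the enzyme and EDTA. Cells that attach but stay round and loose often do better with laminin, at 10 to 20 µg/ml over the polylysine, and 48 hours of culture.

If they survive washing but leave when perfusion starts, the trouble is more likely shear or bubbles. Prime the lines with prewarmed buffer containing calcium, fit a bubble trap, and ramp from about 0.2 to between 0.5 and 1 ml/min, with the inlet aimed away from the cells. Never drain the coverslip completely, because a passing meniscus strips cells very effectively. Glass-bottomed dishes help by removing the transfer step.

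To find the weak point in one preparation, compare polylysine with and without laminin, photographing the same field before washing, after washing and after five minutes of flow.

Should losses continue, use Cell-Tak, which also suits same-day recordings. A thin overlay of low-melting agarose is the last resort, as it holds cells well but slows solution exchange.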